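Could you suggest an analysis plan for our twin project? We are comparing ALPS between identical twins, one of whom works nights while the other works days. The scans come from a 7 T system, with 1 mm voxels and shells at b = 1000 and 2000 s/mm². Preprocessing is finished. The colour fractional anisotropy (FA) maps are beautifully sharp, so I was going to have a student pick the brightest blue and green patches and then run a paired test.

Give your student a map that exposes crossing fibres before any regions are drawn. Left–right axons interweave with these tracts on a scale far below a millimetre, so even your sharpest blue or green voxel can contain them and have ordinary FA.

In a simple model, a crossing fraction f in both regions adds f × (r − true ALPS), where r is those fibres' axial-to-radial diffusivity ratio. With f = 0.05 and r = 4, a true 1.30 reads about 1.44. Pairing cancels only the bias that both twins share.

1. Fit tensors using the b = 0 and b = 1000 volumes, and divide the middle eigenvalue by the smallest to obtain λ2/λ3.
2. Duplicate the colour map and set voxels above 1.8 to black. Evidence for that number is thin, and it may not transfer to your scanner. Pilot it, checking that known crossings go dark while coherent tracts remain, and then lock it.
3. Conceal work schedules and pair identities. View both maps and take the slice at the lateral ventricle bodies with the clearest separation of blue and green.
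4. Using the darkened copy, place one region per band per hemisphere. At your resolution, 4 × 4 voxels matches the usual 4 mm square. Shift any region containing black voxels or lesions.
5. Consider using both shells to inspect fibre orientation distributions for secondary left–right peaks, although this extra check is untested.
6. Obtain independent placements on the ordinary map. For each set, compute (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), run the paired test and report it.

Expect lower adjusted values. If a night-work association fades, tract structure may have contributed, although the mask can also strip out real perivascular signal. It overlooks sparse crossings and those below roughly 50°, and it does not establish that ALPS measures glymphatic clearance.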